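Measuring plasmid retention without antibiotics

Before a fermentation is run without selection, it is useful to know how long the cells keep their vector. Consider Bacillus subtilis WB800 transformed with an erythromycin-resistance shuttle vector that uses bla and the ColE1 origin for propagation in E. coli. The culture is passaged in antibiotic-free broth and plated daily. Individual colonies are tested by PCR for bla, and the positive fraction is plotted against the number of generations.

Taken at face value, this plot would show perfect retention even if every cell had lost the vector. WB800 has a pBR322-derived plasmid embedded in its chromosome, which supplies bla, the ColE1 origin, part of tetA and cat. Scoring erythromycin resistance does not fully solve the problem, because the vector can recombine into that region and its marker can then be inherited without any free plasmid.

The simplest remedy is a host without vector remnants, such as KO7. When WB800 itself is the subject, score colonies with primers unique to the vector, confirming that the untransformed strain is negative. Then establish the physical state of the DNA in the starting clone and in positive colonies from later passages. Incubate cells with 1 mg/mL lysozyme for 30 minutes at 37 °C, isolate plasmid, and electrophorese it both intact and digested. Retention requires free plasmid and a complete fragment pattern matching the original vector, with neither present in a host-only preparation. How often integration occurs is not established, so it must be checked in the culture at hand.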